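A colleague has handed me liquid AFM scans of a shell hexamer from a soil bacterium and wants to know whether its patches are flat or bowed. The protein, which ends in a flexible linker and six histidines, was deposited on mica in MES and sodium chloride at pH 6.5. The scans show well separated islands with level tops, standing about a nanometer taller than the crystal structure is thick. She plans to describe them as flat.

I should take cross-sections through individual islands and read their shape as it appears. That is the ordinary analysis, and this preparation supports it.

When would I distrust a flat sheet? Mica is negatively charged, and a shell protein stripped of its cationic tag may stop binding to it. If someone restores adsorption with magnesium and extra protein, the sheet lies directly on the mineral, where adhesion can probably pull a curved assembly flat. Her protein still has its histidines and linker, though, and it bound in mildly acidic buffer without divalent cations. It already has a flexible attachment that should leave room to bend, and the extra height fits that picture. I see no reason to request a new sample.

First I will level each scan using only the bare mica, so that the background correction does not alter the islands. I will treat each scan separately, since patches remodel over minutes and averaging would blur them.

Next I will draw profiles through the center of each isolated island in several directions. I will record the height above the neighboring mica, any rise from center to rim, and the horizontal distance between those two points. The slope is arctan(rim rise / horizontal distance).

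Then I will compare the rises with the height noise on bare mica. If they fall within that noise, as the level tops suggest, I will call the patches flat and state the smallest rise we could have detected. Some shell proteins do stay flat on a tether, so that would be an unremarkable answer.

Finally I will send her the profiles, with the construct and buffer stated in the legend. Her description can stand as flat on mica under these conditions. The scans do not establish what shape the protein takes in a cell.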